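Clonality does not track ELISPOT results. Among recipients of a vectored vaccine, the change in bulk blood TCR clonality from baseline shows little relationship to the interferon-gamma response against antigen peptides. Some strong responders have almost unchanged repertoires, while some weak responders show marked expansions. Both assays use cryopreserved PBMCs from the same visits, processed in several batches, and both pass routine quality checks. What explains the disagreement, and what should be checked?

Most likely both assays are right. ELISPOT counts cells making interferon-gamma against your peptides, while clonality mostly reflects the largest clones of any specificity. Even 1,000 spots per million PBMCs is only 0.1% of cells, which may barely move a bulk index. Large expansions in weak responders may target the vector, producer cell residues or an unrelated infection, or produce other cytokines. Even in strong responders, attributing a clonality change to the antigen takes sequenced empty-vector controls or clones of verified specificity.

First, replace the clonality score with a clone-by-clone test for expansion from baseline, using matched template depth and replicates to estimate noise. Compare the summed increase in expanded clones with the background-subtracted change in ELISPOT.

Then plot both readouts against batch, processing delay, post-thaw viability and T cell fraction, since passing quality checks doesn't exclude these effects. Look for saturated ELISPOT wells too. If batch matters, rerun a few discordant recipients with all visits together, splitting each thaw between assays and resting the ELISPOT cells overnight.

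If the mismatch remains, stimulate cells overnight with separate antigen and vector peptide pools, sort and sequence activated cells, and track those clonotypes in the bulk data. Many small antigen-specific clones would explain the strong responders, and large vector-specific clones the weak ones. If cells are limited, a vector ELISPOT is the cheapest useful addition. In either assay, include the whole empty-vector preparation if available, since it can reveal responses that selected peptides miss.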